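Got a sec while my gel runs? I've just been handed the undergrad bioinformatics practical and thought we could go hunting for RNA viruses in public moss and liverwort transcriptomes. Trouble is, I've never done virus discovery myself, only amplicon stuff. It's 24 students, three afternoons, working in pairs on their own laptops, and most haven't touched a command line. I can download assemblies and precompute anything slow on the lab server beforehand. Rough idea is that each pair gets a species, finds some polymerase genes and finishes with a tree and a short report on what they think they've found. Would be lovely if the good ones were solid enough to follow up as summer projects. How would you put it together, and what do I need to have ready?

I'd precompute the searches and keep the students in a browser, so you don't lose an afternoon to installations.

Download 25 to 30 bryophyte assemblies from 1KP or NCBI TSA, translate them with getorf, and run hmmsearch with RdRp-Scan profiles at an E-value of 1e-5. Check the hits against nr with DIAMOND, then choose twelve productive species plus two spares. Give each pair five to ten candidates, including a host or retrotransposon decoy.

- On afternoon one, they use BLASTp and InterPro to decide which are viral. Pfam's RdRp entries PF05919 and PF00680 can also match reverse transcriptases, so a strong BLAST hit to a reverse transcriptase overrules those labels. Keep saved results in case queues are slow.
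- On afternoon two, they add their best candidate to a reference alignment on the MAFFT server, find polymerase motifs A, B and C, and run IQ-TREE through Galaxy.
- On afternoon three, they annotate the tree in iTOL and write up.

You'll need alignments of 20 to 40 references per virus group, backup trees, a worked example and a report template. Include a few reverse transcriptases in each alignment, or even a decoy will land beside a virus. Run one species yourself first, then have a novice test the handout.

For summer projects, favour complete RdRp domains with even read coverage and under about 90% protein identity to known viruses. Have students say "moss-associated", since these samples also contain fungi, algae and tiny animals. Including locally collectable species makes RT-PCR follow-up possible, with DNA PCR to check for endogenous copies.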